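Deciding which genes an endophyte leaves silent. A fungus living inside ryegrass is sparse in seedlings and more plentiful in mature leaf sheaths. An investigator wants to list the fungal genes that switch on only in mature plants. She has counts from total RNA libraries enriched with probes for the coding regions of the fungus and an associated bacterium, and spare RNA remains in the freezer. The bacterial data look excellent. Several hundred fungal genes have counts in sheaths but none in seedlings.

A zero suggests silence only if enough countable reads were collected. Bacterial performance cannot establish this. Even where bacterial reads are about 90% coding, a eukaryote captured from total RNA may deliver only 20-30% of its mapped reads to coding genes, alongside abundant multimapping rRNA. The loss grows as the target becomes rarer, so weak transcripts can vanish from seedlings and appear developmentally regulated.

The effect varies among laboratories and should be checked directly. Align a seedling library to grass, fungus and bacterium jointly, retaining multimappers, and determine the fungal, coding and rRNA fractions. Then plot genes detected against subsampled depth.

If rRNA dominates and the curve is still rising, poly(A)-select the spare RNA from both stages, rebuild the libraries and capture again. Roughly half the fungal reads should then be countable. The required depth is the desired count divided by the product of the fungal and coding fractions, with an allowance for duplicates. Retain the original libraries for the bacterium and for untailed transcripts. Compile the stage-specific list only after detection levels off in seedlings.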